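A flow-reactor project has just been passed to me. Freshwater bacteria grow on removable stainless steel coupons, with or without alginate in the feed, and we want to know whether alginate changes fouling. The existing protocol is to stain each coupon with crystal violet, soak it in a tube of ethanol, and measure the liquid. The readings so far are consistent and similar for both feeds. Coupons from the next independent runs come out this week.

What worries me is that the instrument sees the liquid while the biofilm stays on the steel. Alginate could change how firmly that layer holds dye. If it binds more and releases a smaller share, I could get matching numbers every week and still be wrong. I need a second extraction of the very same coupons.

I will rinse each three times in water, stain for two minutes in 0.05% crystal violet, and rinse three times again. Next comes an hour of gentle shaking in a fixed volume of ethanol that submerges the coupon, followed by a reading at 570 nm.

Then I will drain the coupons and note any color. Faint purple is hard to see on steel, and appearance will not excuse any coupon from the important step. Every one goes into the same volume of 10% (v/v) acetic acid for an hour, and I read that at 570 nm against the acid. If stain lingers, both groups get further rounds until the readings are close to blank.

For blanks, I need sterile coupons exposed to each feed and handled identically. I also need standards in both solvents, since I cannot simply add their absorbances. Each extract's dye mass is its blank-corrected absorbance times dilution factor times volume, divided by the appropriate slope. Adding the masses gives the total, and ethanol mass over total gives recovery.

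I will show both fractions and compare totals, treating reactor runs as the replicates. I do not know whether alginate affects recovery on steel, and this will tell me. If recovery is equal or almost complete, the old protocol is adequate. To claim unchanged staining, I need a confidence interval for the difference in totals that rules out a meaningful change. Extra dye could be matrix, so I would count cells separately before saying that more bacteria attached.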